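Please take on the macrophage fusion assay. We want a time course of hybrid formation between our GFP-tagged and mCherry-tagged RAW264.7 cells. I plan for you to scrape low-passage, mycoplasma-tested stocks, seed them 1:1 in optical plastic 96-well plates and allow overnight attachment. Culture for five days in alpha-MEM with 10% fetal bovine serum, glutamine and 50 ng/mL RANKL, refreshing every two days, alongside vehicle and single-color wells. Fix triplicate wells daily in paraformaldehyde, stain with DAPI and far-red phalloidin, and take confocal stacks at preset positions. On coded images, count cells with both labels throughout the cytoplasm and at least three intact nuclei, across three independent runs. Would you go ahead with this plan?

What matters most is whether anything other than fusion could produce a cell that meets the scoring rule. Macrophages engulf their neighbors, so a green cell can contain red material, and mCherry can remain fluorescent in acidic compartments. That material would be confined to vesicles, however, and engulfed nuclei would usually be condensed or fragmented. Requiring both labels throughout the cytoplasm and three intact nuclei deals with this well. Failed cytokinesis can produce multiple nuclei but cannot supply the second color.

Overlapping cells are another possibility, because RAW264.7 cultures become crowded over five days. Confocal stacks and phalloidin outlines should distinguish stacked cells from a shared cytoplasm, while single-color wells reveal bleed-through and autofluorescence. Paraformaldehyde generally preserves both fluorescent proteins, and the two stains occupy separate channels.

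The culture conditions also suit the purpose. These cells form osteoclast-like syncytia in response to RANKL without added M-CSF, and low-passage stocks in alpha-MEM with regularly refreshed RANKL at 50 ng/mL should begin fusing at roughly three to four days. Optical plastic supports both attachment and imaging. Large syncytia may die toward the end, but daily fixation should capture the rise and any decline, and vehicle wells establish the spontaneous background.

The count will omit same-color fusions and hybrids with only two nuclei, and it may level off as existing hybrids merge. These features would matter for estimating the total number of fusion events. The stated aim is a time course of hybrid formation, for which the number of multinucleated, double-labeled cells present each day is a reasonable measure.

The plausible artifacts are already covered by the controls and scoring criteria, so the risk of a misleading result appears low. With fairly high confidence, the assay should go ahead as planned.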